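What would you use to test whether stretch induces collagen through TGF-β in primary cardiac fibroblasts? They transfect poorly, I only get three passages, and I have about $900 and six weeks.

Use SB-431542, an inhibitor of the TGF-β receptor ALK5. It needs no transfection and usually costs $100 to $200.

1. Seed passage 1 or 2 cells on coated membranes, then rest them overnight in 0.5% serum. Minimize time on plastic, which activates them and shrinks the collagen response.
2. Add 10 µM inhibitor or 0.1% DMSO an hour before stretch, with matching static membranes. Start with 10% strain at 1 Hz unless you have established settings.
3. Include static wells given 2 ng/ml TGF-β1, with and without inhibitor, to prove the block works on collagen itself. Reduced phospho-SMAD2 isn't enough, since residual signaling might still induce collagen.
4. Measure Col1a1 and Col3a1 by qPCR at 24 and 48 hours, and phospho-SMAD2 at about 1 and 6 hours.
5. Pilot for two weeks, then run three independent isolations at the best time points.

Inhibitor, TGF-β1, primers and a phospho-SMAD2 antibody should just fit your budget if you already have membranes and routine reagents.

Compare the stretch-to-static ratio within each treatment, since the inhibitor also lowers basal collagen. Losing both the SMAD2 and collagen responses supports TGF-β dependence. An unchanged collagen response argues against it only if the inhibitor prevents collagen induction by added TGF-β1.

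SB-431542 also blocks ALK4 and ALK7, so it can't exclude activins. If you need to implicate TGF-β itself, prioritize the neutralizing antibody 1D11, at 10 µg/ml against an isotype control, over the blots.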